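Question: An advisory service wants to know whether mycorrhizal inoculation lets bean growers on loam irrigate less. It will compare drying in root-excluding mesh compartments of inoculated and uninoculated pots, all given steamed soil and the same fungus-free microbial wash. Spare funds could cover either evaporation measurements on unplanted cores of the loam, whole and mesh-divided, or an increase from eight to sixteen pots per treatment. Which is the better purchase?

Model answer: One might fear that the treatments will start with different bacteria, but the shared wash is there to even that out.

More important is that the comparison depends on passage through a component absent from the place where the advice will be used. If that component penalizes only the untreated group, every replicate carries the same bias, and averaging cannot remove it.

The component is the mesh, from which drying loam probably retreats. Even well-packed compartments can become partly isolated, keeping control soil wet, while hyphae seem to maintain a path. Doubling the pots would sharpen a difference that may reflect only this reconnection. Growers might then cut irrigation on the strength of water that their beans were already getting.

The cores are the better purchase, because they show how much the mesh obstructs flow without any fungus. Pack replicates 5 cm tall at pot density, with horizontal mesh halfway up in half of them. Saturate, then record evaporation and the potentials 1.25 cm above and below the midpoint, flagging any pot moisture beyond the tensiometers' range. Use harvest moisture outside each compartment to derive two expected inside values. Verify that uninoculated compartments meet the value with mesh, then test whether inoculated ones are drier than the value without it. If they merely equal it, these depletion data give no grounds for irrigating less.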